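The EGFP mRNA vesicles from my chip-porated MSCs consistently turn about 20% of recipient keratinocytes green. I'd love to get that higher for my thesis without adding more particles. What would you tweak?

My first tweak would be the harvest window, because at a fixed particle dose you need more of those particles to carry message. I'd work in this order.

1. Compare EVs collected 0 to 8, 8 to 12, 12 to 16 and 16 to 24 hours after poration with your usual harvest. After plasmid poration, EV mRNA can peak around 8 hours and fall while particle release is still rising, so stopping at 8 to 12 hours may give fewer but richer vesicles. Your timing may differ, so keep whichever window gives the most EGFP copies per particle, using DNase and no-RT controls.

2. Improve contact by dosing in half the usual volume for four to six hours, with little or no serum, then topping up.

3. Use early-passage keratinocytes at 40 to 60% confluence in low-calcium medium, below about 0.1 mM, since differentiated sheets tend to be harder to deliver to.

4. Retune loading with voltages about 20% either side of your current setting and half or double the nucleic acid, keeping MSC viability above 80%.

5. Test endosomal escape with 25 to 50 µM chloroquine for four hours. If that helps, consider expressing VSV-G in the donors, though it changes tropism and needs biosafety review.

Start with the first two together, and read by flow cytometry at 12, 24 and 48 hours against cells given mock EVs. Microscopy misses dim cells, so if that is how you score them, you may already be above 20%.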